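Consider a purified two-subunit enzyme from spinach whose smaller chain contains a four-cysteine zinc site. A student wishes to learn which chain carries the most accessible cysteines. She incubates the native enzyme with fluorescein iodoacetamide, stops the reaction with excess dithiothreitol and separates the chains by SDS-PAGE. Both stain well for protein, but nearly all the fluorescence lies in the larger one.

A hasty assignment can name the wrong chain when a label is able to move. This happens with zinc-activated probes such as rabeprazole, whose disulfide adducts exchange with free thiols and therefore call for brief labelling with N-ethylmaleimide already present. Iodoacetamide, however, forms a stable thioether that neither neighbouring cysteines nor dithiothreitol will displace. Labelling and then quenching is correct here, and prior blocking would erase the very thiols being sought. The student can read the gel directly: the larger chain carries most of the accessible, reactive cysteines.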